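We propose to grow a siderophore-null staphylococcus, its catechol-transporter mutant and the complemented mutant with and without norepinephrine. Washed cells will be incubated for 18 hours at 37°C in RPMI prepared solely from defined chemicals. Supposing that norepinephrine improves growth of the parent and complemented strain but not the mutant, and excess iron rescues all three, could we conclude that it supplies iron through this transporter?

Any comparison of "with" and "without" invites the question of whether the medium provides the factor anyway, raising the baseline and muting the response. That requires an ingredient able to carry it in. In these assays the known culprit is casamino acids, whose catechol-like compounds can feed iron to the parent while its uptake mutant fails, with no ligand added.

Your medium contains no hydrolysate, and the strains make no siderophore, so the untreated wells are what you say they are. I support the conclusion and the design as written. Report each strain's blank-corrected density with norepinephrine minus its density without.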